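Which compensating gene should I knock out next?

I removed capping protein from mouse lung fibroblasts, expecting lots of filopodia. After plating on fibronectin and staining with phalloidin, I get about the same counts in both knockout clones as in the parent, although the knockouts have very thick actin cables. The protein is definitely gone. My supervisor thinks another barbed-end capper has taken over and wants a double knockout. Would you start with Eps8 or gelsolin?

Hold off on both, because your counts do not yet show that anything is compensating. Fibronectin can hide this phenotype. Knockout fibroblasts on it can fill with stress fibers and large focal adhesions, yet produce plenty of filopodia where they grip less well. Your thick cables fit that picture, and a vinculin stain will show whether the adhesions are enlarged too.

Seed the parent and both clones sparsely on plain glass, poly-L-lysine and fibronectin. Use the same serum throughout, since adsorbed matrix makes glass stickier. Once all lines have attached and parental spreading has leveled off, fix gently so that loose knockouts stay put. Count filopodia in projected confocal stacks, work out knockout minus parent for each surface, and compare the gaps.

If a gap opens on glass or poly-L-lysine, film the cells to exclude retraction fibers. Real outgrowth there would remove your reason for making the double knockout. If no surface shows a gap, compensation becomes more reasonable to pursue. The size of the increase is poorly known, so measure it in your own clones.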